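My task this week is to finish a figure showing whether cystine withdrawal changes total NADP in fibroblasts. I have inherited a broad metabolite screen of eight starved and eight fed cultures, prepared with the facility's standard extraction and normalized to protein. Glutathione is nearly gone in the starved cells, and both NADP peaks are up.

The missing glutathione catches my eye. These extracts differ chemically, so NADP+ and NADPH may survive unequally between groups, which could reverse the apparent change in all eight replicates. I'll see whether precursors and pentose phosphate intermediates fit an increase, then grow fresh cultures regardless. They need a three-minute extraction in cold, acidified solvent, prompt neutralization and same-day targeted LC-MS with fresh standards for both forms. Once spikes show comparable recovery in starved and fed cells, the summed amount per protein goes in my figure.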